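The lag of human UDP-glucose dehydrogenase made in E. coli is easily misread as intrinsic. It comes from a bacterial metabolite that mimics the natural inhibitor and stays bound through purification, so enzyme given no inhibitor is already inhibited.

A self-reactive T cell receptor can also be misjudged, when feeding its target protein to presenting cells adds little response. Those cells probably display their own copy already. Both baselines contain something nobody added.

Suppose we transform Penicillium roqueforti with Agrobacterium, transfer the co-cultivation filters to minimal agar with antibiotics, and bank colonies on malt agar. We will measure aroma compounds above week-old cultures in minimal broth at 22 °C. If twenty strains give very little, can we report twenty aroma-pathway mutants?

Here too, a condition is defined by what we omit, and an unlisted source could disguise dependence on it. Bacteria and untransformed hyphae may supply nutrients, as E. coli supplies inhibitor and presenting cells supply antigen. Mutants that later starve would swell our aroma count. Unlike a bound metabolite, these sources multiply, so washing alone won't remove them.

In Fusarium, such selection can recover mutants unable to grow on minimal medium alone, possibly through feeding. Suspect the same here. Because a growth-dependent screen would concentrate them, test nutritional needs before reporting:

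1. Purify hits from single spores on rich medium, and confirm that bacteria are absent.
2. Spot equal numbers of washed spores, well separated, on rich, antibiotic-free selection and screening media. Compare with the parent after a week.
3. Give strains that need rich medium amino acids, vitamins or nucleobases, first pooled and then singly.
4. List hits separately as nutritional if supplementation restores both biomass and aroma.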